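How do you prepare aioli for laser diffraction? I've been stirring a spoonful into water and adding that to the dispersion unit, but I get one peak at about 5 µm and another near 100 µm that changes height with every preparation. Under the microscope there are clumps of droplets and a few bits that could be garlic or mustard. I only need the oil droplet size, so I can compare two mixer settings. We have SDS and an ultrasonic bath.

Disperse it in SDS instead of plain water. The 5 µm peak is probably your droplets, and the variable 100 µm peak is mostly clumps, plus some garlic and mustard.

Take about 1 g of aioli and gradually stir in 9 mL of 1% SDS, making a smooth paste first. Dilute to about 50 mL with the same solution and stir gently for 15 to 30 minutes without foaming. Check a drop under the microscope. If clumps remain, use the bath in 30 second steps, keeping it cool and stopping once they're gone, since prolonged sonication can alter the droplets.

Once the droplets are separate, remove the plant fragments with a prewetted sieve of around 100 µm. Check first for large individual oil drops, because those would be a real mixer difference. If you see any, skip the sieve. Running the garlic and mustard alone will show where their signal falls.

Measure at about 5 to 10% obscuration with moderate stirring, using refractive indices of 1.47 for oil and 1.33 for water, and an absorption of 0.001. Make three independent preparations per mixer setting, treated identically and at the same age.

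If a small coarse peak persists and is only plant material, compare the mode of the droplet peak, as a few fragments will badly skew D[4,3].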